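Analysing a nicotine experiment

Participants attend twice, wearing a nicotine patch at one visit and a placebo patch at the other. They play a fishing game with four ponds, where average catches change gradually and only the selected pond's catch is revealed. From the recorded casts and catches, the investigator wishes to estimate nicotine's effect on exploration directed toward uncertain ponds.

A quick fit could report no effect even though exploration fell. If nicotine also loosens habits spanning several casts, a previous-choice model mistakes that loosening for curiosity.

Track habit H per pond, initially zero at each visit, adding α(selected − H) after every cast, with selected coded 1 or 0. Make choice probabilities proportional to exp[β(μ + φU + ρH)], where μ is the Kalman-predicted catch. U, the number of distinct ponds fished since, can rival Kalman uncertainty.

Allow hierarchical nicotine shifts in habit weight ρ, logit α, β and the target, φ. Such concealment has only preliminary support; simulate habit-only changes and confirm that φ stays put.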